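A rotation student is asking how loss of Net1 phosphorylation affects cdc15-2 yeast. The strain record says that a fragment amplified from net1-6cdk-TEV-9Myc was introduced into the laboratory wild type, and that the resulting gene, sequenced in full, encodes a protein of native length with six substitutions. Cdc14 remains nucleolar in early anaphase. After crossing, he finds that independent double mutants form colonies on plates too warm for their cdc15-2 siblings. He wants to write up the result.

Question 1. The encoded protein is of native length, although the DNA donor was tagged. Why does that matter?

Answer. It shows that the tag was left behind. Trouble can arise when the allele actually crossed carries both a tag and substitutions. The TEV-9Myc form reportedly worsens cdc15-2, reversing the untagged result, and a tagged wild type cannot rule out such a joint effect. This student's allele contains only the changes he meant to test.

Question 2. Does he need to construct anything else before interpreting the plates?

Answer. He does not. Rebuilding would give him the same allele again, and tagged controls would address something his strains lack. The usual comparison of independent double mutants with single-mutant siblings on the same plates is the right one.

Question 3. What should he write?

Answer. He should state that net1-6cdk suppresses the temperature-sensitive growth of cdc15-2, and give the temperatures used. That is a conclusion about growth. It does not establish faster mitotic exit or show that early Cdc14 release normally inhibits the exit network.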